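Dear Mira,

A single serine in a linker can mislead a crystallographer. A peptide is tethered to a binding protein, and a kinase is supplied to phosphorylate it. The kinase probably marks the linker too, which can then sit backwards in the binding groove and pass for the peptide in a blurry map. The treatment reaches further than its user intends, and the result looks nearly right. That brings me to your plan.

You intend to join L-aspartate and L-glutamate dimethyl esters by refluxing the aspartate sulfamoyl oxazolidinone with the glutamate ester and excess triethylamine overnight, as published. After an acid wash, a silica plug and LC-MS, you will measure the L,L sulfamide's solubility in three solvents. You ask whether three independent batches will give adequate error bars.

Every batch would get the same forcing treatment, and any second reaction that it causes would be faithfully replicated. Your hot base corresponds to the kinase, your α-carbons to the overlooked serine, and LC-MS to the blurry map, since stereoisomers share a mass. Just 10% inversion at each centre gives 18% of the wrong diastereomer. You could get tight error bars on a mixture's solubility, and your cleanup is unlikely to prevent it.

This coupling can scramble these esters even when followed to the letter, probably by reversible deprotonation, though the evidence is limited. Be ready for paired carbon signals, possibly of similar height, and don't write them off as a trace impurity.

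Before replicating, change route. Make the aspartate sulfamoyl chloride with 3.3 equivalents of sulfuryl chloride in hot acetonitrile for 24 hours, with no base. Couple it in ice-cold dichloromethane, adding triethylamine last, and stir for 30 minutes at room temperature. Measure the crude diastereomer ratio on one batch, and only then schedule the other two.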